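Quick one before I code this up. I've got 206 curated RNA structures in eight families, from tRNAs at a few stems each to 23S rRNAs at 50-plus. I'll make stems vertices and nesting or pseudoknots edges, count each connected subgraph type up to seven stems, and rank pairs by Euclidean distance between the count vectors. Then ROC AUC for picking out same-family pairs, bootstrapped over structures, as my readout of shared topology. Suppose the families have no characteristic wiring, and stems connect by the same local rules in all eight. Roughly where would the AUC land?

My first thought is that no characteristic wiring should mean an AUC of 0.5, but that requires family labels to be unrelated to everything the distance measures. So I'll check what each step carries along.

Curating by family groups molecules of similar size. Turning stems into vertices discards sequence but keeps stem number. Counting connected subgraphs then amplifies it: a four-stem tRNA has at most 15, and none with five to seven vertices, while a 23S rRNA can have thousands or more. Euclidean distance on raw counts responds strongly to that magnitude, even when motif proportions are identical. Finally, bootstrapping preserves the link between size and family, so it just puts an interval around the confounded value.

Is that enough to matter? Size would be harmless if the families' stem counts largely overlapped, but here they span roughly tenfold. Most same-family pairs will be close in size and many different-family pairs far apart, which is exactly the ordering that AUC rewards.

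I wouldn't expect perfect separation, though. Families of similar size will mix, and count variation grows with size, so two 23S rRNAs can lie further apart than two small RNAs from different families.

Would converting counts to proportions fix it? Only partly, because small graphs still cannot contain the larger motifs, and their proportions are coarser.

So I'd expect an AUC of roughly 0.8 to 0.9 with no family-specific wiring at all, the exact value depending on family membership and size overlap. To read it as topology, I'd replace each structure with a random valid one with the same stem count, generated under common local rules, and rerun the pipeline many times with the labels kept. The real AUC has to beat that distribution. I'd also report the AUC from the difference in log stem count alone, and compare size-matched pairs wherever families overlap.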